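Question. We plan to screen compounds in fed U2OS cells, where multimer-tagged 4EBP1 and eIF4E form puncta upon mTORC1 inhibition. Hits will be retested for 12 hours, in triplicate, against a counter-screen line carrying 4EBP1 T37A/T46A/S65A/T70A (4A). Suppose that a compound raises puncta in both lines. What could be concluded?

Model answer. The counter-screen assumes that a few substitutions abolish a response. Such changes often leave a remainder, which a sensitive system magnifies. The yeast kinase Cdc5, stripped of two phosphate-gripping residues, still docks substantially on chromosomes, possibly through its surviving contacts.

Here, other mTORC1-regulated sites probably survive, and clustering could magnify their influence. A real inhibitor would then score in both lines and be discarded as an artifact.

The compound therefore remains a candidate, because 4A can still gain puncta when mTORC1 is inhibited. Laboratories differ on this, so check your line with vehicle and 50 nM Torin1 for 12 hours. Retest the compound against 4EBP1 with every serine and threonine changed to alanine, once that control scores equally high in both conditions, and classify it by blotting endogenous phospho-S6K and phospho-4EBP1.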